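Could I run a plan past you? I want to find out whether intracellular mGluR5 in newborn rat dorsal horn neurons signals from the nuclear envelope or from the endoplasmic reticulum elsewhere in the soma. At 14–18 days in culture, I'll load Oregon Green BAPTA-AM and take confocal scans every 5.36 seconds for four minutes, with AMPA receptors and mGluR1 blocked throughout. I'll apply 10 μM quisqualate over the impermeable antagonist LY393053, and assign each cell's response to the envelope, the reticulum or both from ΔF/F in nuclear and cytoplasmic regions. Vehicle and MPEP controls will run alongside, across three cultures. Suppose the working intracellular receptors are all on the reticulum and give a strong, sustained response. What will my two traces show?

Both traces will show a strong, sustained rise, starting in the same frame or nearly so. You would probably score the cells as “both”, even though the envelope has no working receptors.

Think about where the calcium goes once the reticulum releases it. Nuclear pores let it through readily, and the dye is in the nucleoplasm as well as the cytoplasm. Taking an effective diffusion coefficient of roughly 20 μm² per second, calcium covers the few micrometres to the middle of the nucleus in about a second or less. You sample every 5.36 seconds, so the cytoplasm's head start will mostly vanish between frames. IP3 also diffuses, and can release calcium from the envelope without any mGluR5 being there.

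Could amplitude rescue it? I don't think so. A sustained signal gives the compartments time to equilibrate, and the dye behaves differently in each, so nuclear ΔF/F could even be the larger. Vehicle and MPEP will establish that the response depends on mGluR5, and LY393053 addresses the surface pool, but none distinguishes one internal membrane from another.

Millisecond line scans might show where release begins, although that still locates the calcium channels more directly than the receptors. I'd test isolated, dye-loaded nuclei for an MPEP-sensitive quisqualate response, and pair that with immunogold localisation. Under your supposition, clean nuclei should stay silent to quisqualate while still responding to IP3.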